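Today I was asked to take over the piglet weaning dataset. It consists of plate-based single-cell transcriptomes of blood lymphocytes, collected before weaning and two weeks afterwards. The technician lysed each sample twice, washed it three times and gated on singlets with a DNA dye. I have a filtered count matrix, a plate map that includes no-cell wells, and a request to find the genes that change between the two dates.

Each library comes from a sorted droplet, and the DNA gate only tells me that it held a nucleus. A reticulocyte that escaped lysis could be in there too, adding globin while the lymphocyte satisfies the filters. If that happens more on one date, simply comparing dates will mislead me.

I should not expect just a few outliers. Around two-fifths of passing wells can be affected in mouse blood, some severely, although that is a loose guide and I need my own number for pigs.

My score will be the per-well mean of log(normalised counts per million + 1) over the annotated pig alpha- and beta-globins, with globin's proportion of counts alongside. If histograms show the genes climbing together in steps, I will set tiers at the dips. Otherwise I will leave the score continuous. Similar levels in no-cell wells would point towards ambient RNA.

Above all, I will keep well-covered, recognisable lymphocytes and model tier alongside date. Then I will inspect tiers by piglet, plate, date and cluster, and retest using only globin-free wells.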